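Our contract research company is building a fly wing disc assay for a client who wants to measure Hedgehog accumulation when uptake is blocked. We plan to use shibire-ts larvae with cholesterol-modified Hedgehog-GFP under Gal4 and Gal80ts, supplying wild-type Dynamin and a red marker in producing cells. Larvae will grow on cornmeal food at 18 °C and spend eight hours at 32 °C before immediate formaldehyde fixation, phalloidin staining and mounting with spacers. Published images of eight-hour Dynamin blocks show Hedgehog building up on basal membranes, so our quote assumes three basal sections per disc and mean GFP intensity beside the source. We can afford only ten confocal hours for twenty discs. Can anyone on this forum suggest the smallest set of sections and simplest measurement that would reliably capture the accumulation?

Three basal sections would suffice if the accumulation were reliably basal and those planes sampled the same level in every disc. Basal images show that Hedgehog can collect there, but do not establish that most of it does. Dynamin acts at both surfaces, so an apical or lateral pool could be missed. Restoring Dynamin in the source could also change where Hedgehog is released compared with a block throughout the disc.

A bright basal signal could mislead as well. Discs curve, so a fixed plane cuts different cell levels, and redistribution could brighten that plane without increasing the total. Moreover, the shift to 32 °C both induces Hedgehog-GFP and blocks uptake, so some signal beside the source is expected even if the block fails.

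Other concerns are largely covered. Immediate fixation limits recovery of endocytosis, spacers preserve tissue height, and the red marker identifies producing cells for exclusion.

The budget does not force a basal choice, since 600 minutes divided by 20 discs allows 30 minutes each. Assuming a 50 µm depth, 1 µm steps require 50/1 + 1 = 51 planes. At an assumed ten seconds per plane, that is 51 × 10 = 510 seconds, leaving ample setup time.

The smallest dependable set is therefore one narrow, full-depth stack per disc, crossing the source boundary in the pouch at about 1 µm steps with fixed, unsaturated settings. Use phalloidin to define the apical and basal limits of the columnar epithelium, then sum background-subtracted GFP in a fixed-size strip just outside the red cells. The one essential precaution is to make half the discs identically heated controls with normal Dynamin and the same transgenes.

Blocked discs should show more GFP beside the source. Confidence is high that these stacks will include the accumulation wherever it lies, and moderate that eight hours of expression will give a strong difference.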